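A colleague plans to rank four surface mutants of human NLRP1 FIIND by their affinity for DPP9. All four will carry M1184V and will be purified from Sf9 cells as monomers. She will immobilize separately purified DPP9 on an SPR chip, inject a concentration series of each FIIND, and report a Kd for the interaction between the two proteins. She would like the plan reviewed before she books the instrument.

The plan is sound. Trouble with these proteins arises when the goal is the ternary complex, which needs a free UPA in addition to DPP9 and a complete FIIND. Coexpressing just FIIND M1184V and DPP9 in Sf9 cells gives material that pulls down and coelutes, yet has the mass of bare DPP9 dimer by SEC–MALS. Adding SUMO–UPA to the coexpression supplies the missing piece. Labs differ on that result, so anyone building the complex should check its mass with and without the addition.

Here, however, the quantity wanted is the affinity between two proteins, measured on a chip. Monomeric FIIND binds DPP9 in that assay without extra UPA, and does so even when it cannot cleave itself. Nothing has to survive a column.

She should expect rapid exchange and a Kd of a few micromolar for the parent protein. A series reaching well above and below that value, with reference and buffer subtraction, will let her fit the steady-state responses. She can book the instrument and proceed with monomeric FIIND and DPP9.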